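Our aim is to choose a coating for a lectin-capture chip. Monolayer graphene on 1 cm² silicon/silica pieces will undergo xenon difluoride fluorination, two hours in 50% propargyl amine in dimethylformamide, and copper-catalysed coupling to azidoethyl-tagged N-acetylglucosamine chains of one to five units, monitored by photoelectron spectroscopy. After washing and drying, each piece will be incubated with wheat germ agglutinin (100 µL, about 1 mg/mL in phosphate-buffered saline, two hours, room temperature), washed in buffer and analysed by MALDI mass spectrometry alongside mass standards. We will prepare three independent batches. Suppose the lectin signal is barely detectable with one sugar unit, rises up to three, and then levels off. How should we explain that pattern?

Each binding site of wheat germ agglutinin accommodates about three N-acetylglucosamine residues. A single sugar binds weakly and sits close to the surface, so its lectin washes away easily. Could the concentrated protein simply be piling up in wash-resistant layers? Such deposits should also form on the one-sugar pieces, which share the same chemistry, lectin solution and washes, so their barely detectable signal shows that this contribution is small. We will therefore read the pattern, if consistent across batches, as sugar-specific capture that improves until the chain reaches and fills the site. Further units add no detectable capture under these conditions, making the three-unit coating our choice.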